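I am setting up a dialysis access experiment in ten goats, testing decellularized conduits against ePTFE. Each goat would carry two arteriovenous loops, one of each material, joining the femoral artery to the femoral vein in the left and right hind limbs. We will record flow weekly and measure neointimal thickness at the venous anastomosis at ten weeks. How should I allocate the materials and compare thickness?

Use your paired design. Randomize which leg receives the decellularized conduit, five left and five right, and section both anastomoses at matching positions. Subtract ePTFE thickness from conduit thickness within each goat, then report the mean difference and its confidence interval, including occluded grafts.

Goats are better limited to one shunt when it drains into a jugular, since stenosis on both sides can obstruct drainage from the brain. Labs differ on that hazard, so check it if you ever move to the neck. Your loops drain into femoral veins, leaving both jugulars untouched.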